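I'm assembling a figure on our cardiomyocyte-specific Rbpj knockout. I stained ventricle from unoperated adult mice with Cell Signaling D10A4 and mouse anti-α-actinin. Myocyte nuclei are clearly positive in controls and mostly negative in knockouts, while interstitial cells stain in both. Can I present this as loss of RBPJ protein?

This pattern arises when Cre removes RBPJ from myocytes and spares their neighbors. Negative nuclei can mislead when resting heart is stained with clone T6709, which appears to follow Notch activation and can miss protein that is there. You used D10A4, which detects total RBPJ, so go ahead with your interpretation. Report loss as 1 − (positive myocyte fraction in knockouts ÷ positive myocyte fraction in controls). Labs have had mixed results with RBPJ antibodies, so verify that every knockout field you score includes stained interstitial nuclei.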